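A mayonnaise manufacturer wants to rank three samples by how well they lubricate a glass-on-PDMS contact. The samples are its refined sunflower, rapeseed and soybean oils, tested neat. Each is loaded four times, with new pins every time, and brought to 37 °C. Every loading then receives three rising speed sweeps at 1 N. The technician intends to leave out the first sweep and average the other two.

Write the friction at a given speed, for loading j and sweep k, as

μⱼₖ = m + sₖ + cₖ + eⱼₖ.

Here m is the fresh sample's friction on conditioned surfaces, sₖ reflects changes in the sample, cₖ reflects surface conditioning, and eⱼₖ is scatter.

In a thickened emulsion, shear and warmth alter the structure, so sₖ varies with both sweep and recipe. One must then retain the first sweep and average each sweep number separately.

These samples, however, are neat liquid oils. They have no droplets to coalesce and no thickener network to break, so sₖ is effectively zero. That leaves μⱼₖ = m + cₖ + eⱼₖ. Conditioning of new pins is usually concentrated in the first sweep, after which both remaining sweeps estimate m.

The technician's plan therefore holds. At each speed, calculate aⱼ = (μⱼ₂ + μⱼ₃)/2, with the routine glance to see that the two sweeps agree. Report the mean and standard deviation of the four aⱼ values, and compare the oils against log speed.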